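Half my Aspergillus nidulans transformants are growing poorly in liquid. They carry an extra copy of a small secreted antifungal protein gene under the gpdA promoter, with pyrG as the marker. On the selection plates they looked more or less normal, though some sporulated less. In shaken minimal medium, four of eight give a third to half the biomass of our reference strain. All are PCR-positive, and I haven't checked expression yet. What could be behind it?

I'd first suspect incomplete pyrG complementation, since marker expression varies with integration site and copy number. The other strong candidate is the protein itself, as high-copy transformants may secrete enough to inhibit their own growth. Self-inhibition can be slight on agar yet severe in shaken liquid, so normal-looking plates don't rule it out.

Grow all eight from equal spore counts, with and without 10 mM each of uridine and uracil, beside a pyrG-complemented reference. Rescue points to the marker or a heterokaryon, so purify through single spores twice and retest.

If they stay small, compare transgene expression and test filtered supernatants on reference spores, with nutrients replenished and reference supernatant as a control. Use shaken flasks, since static wells may miss the effect. Inhibition that tracks expression indicates toxicity, in which case use an inducible promoter such as alcA.

Disrupted genes are unlikely in four independent transformants. Keep the healthy four, but confirm that they actually make the protein.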